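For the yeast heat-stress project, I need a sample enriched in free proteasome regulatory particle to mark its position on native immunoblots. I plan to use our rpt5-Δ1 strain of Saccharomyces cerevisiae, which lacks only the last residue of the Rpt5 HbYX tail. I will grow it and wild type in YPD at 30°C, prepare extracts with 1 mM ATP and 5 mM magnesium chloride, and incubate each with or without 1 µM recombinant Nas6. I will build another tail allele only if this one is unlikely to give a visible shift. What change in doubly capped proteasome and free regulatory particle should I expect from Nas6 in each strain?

The weakest-looking part of this proposal is its reliance on a single missing residue, but that objection does not hold. An HbYX tail docks through its terminal carboxylate and correctly positioned neighboring side chains. Removing the last residue disrupts that geometry and should largely disable one of the principal anchors between regulatory and core particles. The remaining contacts can still support capped proteasomes, so the untreated mutant may look fairly normal.

A stronger objection is that Nas6 binds Rpt3, which might suggest that only an Rpt3 tail allele would respond. However, bound Nas6 opposes core binding sterically, and the outcome should depend on the strength of the whole interface. Wild type, with its anchors intact and ATP present, should mostly resist. In the mutant, Nas6 would interfere on the Rpt3 side of a ring already loosened at Rpt5, and could capture regulatory particles as they detach. At 1 µM it should be in excess over proteasomes in a typical extract.

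The strains also differ in their history before lysis. The mutant may compensate by making more proteasomes, accumulate assembly intermediates, or recruit Ecm29, which could stabilize defective complexes and blunt the response. These possibilities limit any numerical forecast, but comparing each extract with and without Nas6 already separates existing differences from the effect of the addition. Growth at 30°C introduces no heat-stress complication, and the shared ATP and magnesium make wholesale dissociation from nucleotide loss unlikely.

As a marker, the released particle will probably carry Nas6. That adds little mass to a complex of nearly a megadalton, and endogenous free regulatory particle commonly carries chaperones anyway, so it should locate the relevant band adequately.

Proceed with rpt5-Δ1 and do not build another allele. Expect Nas6 to cause a visible loss of doubly capped proteasome and a rise in free regulatory particle in the mutant, with little change in either species in wild type. I am moderately confident of a usable shift, though less sure of its size.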